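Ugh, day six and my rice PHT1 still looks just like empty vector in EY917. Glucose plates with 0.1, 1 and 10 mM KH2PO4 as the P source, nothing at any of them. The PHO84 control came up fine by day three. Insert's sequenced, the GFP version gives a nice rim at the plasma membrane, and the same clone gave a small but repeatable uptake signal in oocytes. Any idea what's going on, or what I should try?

My best bet is that it works, but too weakly in yeast to meet the cell's whole phosphorus demand. That's common with plant PHT1s, and your PHO84 control says the plates are sound. I'd try one more round, in this order:

- Support basal growth with 1 mM glycerol-3-phosphate (G3P), which may let weak uptake show. Pour 0, 0.1, 1 and 10 mM phosphate with and without it, adding it filter-sterilised after cooling. Pregrow with G3P, wash and starve of phosphorus for four hours. Empty vector grows on G3P too, so at about day three look for an advantage that depends on added phosphate.
- The conditions may not suit it. PHT1s are proton coupled, and yours may have low affinity, so try pH 4.5, 5.5 and 6.5 with 1, 10 and 30 mM phosphate. Buffer with succinate at 4.5 and MES above that, and include empty vector throughout, since background can rise at high phosphate.
- Expression may be too low on glucose. If you saw the rim in galactose-grown cells, look again after the switch. A GAL promoter would be off, and a weak one is worth replacing with GPD or TEF1 on a 2 micron plasmid.
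- The rim could be cortical ER, which looks much like plasma membrane in yeast. A second ring around the nucleus gives it away, and growth at 25°C may help it fold and leave the ER.

Liquid growth curves with 1 mM phosphate, with and without G3P, can reveal differences that spots miss. If those match the vector too, stop with yeast and build on the oocytes, with concentration and pH series against water-injected controls. A failed complementation doesn't cancel repeatable uptake.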